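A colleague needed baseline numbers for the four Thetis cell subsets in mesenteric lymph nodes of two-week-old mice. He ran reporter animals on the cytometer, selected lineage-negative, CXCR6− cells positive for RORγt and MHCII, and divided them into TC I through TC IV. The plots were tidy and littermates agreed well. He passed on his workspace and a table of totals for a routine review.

The detail that stands out is that TC I sit beneath a RORγt+ parent gate. That hierarchy suits TC II–IV, but TC I express the factor so weakly that roughly 40–50% can be expected to fall below the threshold in such samples. Agreement between littermates cannot expose a loss that they all share.

The existing files are enough to fix this. He should draw a separate branch from live CD45+, lineage-negative, CXCR6− singlets, select MHCII-high events and then take everything that is NCAM1+. That whole population is his TC I total. Back-gating the TC I he already found will help him place the MHCII boundary.

Only afterwards should he display the reporter, with its threshold set on a reporter-free mouse. Half or slightly more should be positive, although that expectation comes from a single reporter at this age and site. Repeating the work in RORγt-Cre fate-mapping mice would leave most of the omitted cells unmarked.

His original column can stay for comparison with published counts, provided he renames it "RORγt+ TC I".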